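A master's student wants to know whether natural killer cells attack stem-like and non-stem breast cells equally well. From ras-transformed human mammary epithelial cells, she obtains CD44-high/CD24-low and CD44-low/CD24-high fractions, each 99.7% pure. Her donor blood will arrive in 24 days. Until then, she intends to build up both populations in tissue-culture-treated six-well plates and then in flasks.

Question 1. What should she feed the cells?

She should give both fractions DMEM and F12 mixed equally, with 10% foetal calf serum, 0.5 µg/mL hydrocortisone, 10 µg/mL insulin and 10 ng/mL EGF. Attached cells of either type can stay true to their sorted phenotype in this for some four weeks.

Question 2. Why would serum-free mammosphere medium be a poor choice?

It favours stem-like cells in suspension mainly through the death of other cells, and does not lock in their state. In her plates, she should expect the stem-like fraction to be making epithelial CD44-low/CD24-high cells by the end of week two, despite the excellent sort. The non-stem fraction would probably not survive to meet the killer cells.

Question 3. Since other groups have had varying outcomes, how can she confirm her targets?

She should compare CD44 and CD24 with the parental line every seven days and when the blood arrives. Her stem-like cells should also look mesenchymal, express vimentin, lack cytokeratin 14 and, in a separate suspension aliquot, form spheres again after reseeding.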